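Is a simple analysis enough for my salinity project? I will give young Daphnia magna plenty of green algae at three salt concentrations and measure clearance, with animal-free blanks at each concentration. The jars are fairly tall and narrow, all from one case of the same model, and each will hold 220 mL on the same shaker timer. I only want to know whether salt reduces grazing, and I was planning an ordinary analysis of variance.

Yes, that is enough. Tall, narrow water columns do lower Daphnia clearance relative to shallow, wide ones, which confounds a comparison when treatments differ in vessel or fill. Your salt levels all share the same jar, volume and shaking, so there is no shape difference to correct.

Work out each jar's clearance against the blanks at its own salinity, and state the jar width and water depth, since your rates apply to those conditions. Then run your analysis of variance with the jar as the replicate.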